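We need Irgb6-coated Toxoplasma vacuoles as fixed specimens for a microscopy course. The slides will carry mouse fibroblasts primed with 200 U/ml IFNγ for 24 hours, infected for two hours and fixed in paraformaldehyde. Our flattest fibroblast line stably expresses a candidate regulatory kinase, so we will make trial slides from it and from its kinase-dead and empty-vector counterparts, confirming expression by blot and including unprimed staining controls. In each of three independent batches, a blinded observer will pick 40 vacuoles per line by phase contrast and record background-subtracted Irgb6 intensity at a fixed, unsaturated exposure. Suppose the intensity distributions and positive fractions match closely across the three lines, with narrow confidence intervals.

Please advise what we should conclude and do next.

The practical question is whether the kinase in your flattest line spoils it as a teaching specimen, and your comparison addresses that directly. The kinase-dead line separates catalytic activity from the presence of the protein, while the empty vector covers the effects of vector and selection. The blot rules out a match caused by lost expression.

Could the measurement be hiding a difference? Choosing vacuoles by fluorescence would favour coated ones in every line, but yours are picked blind by phase contrast. Saturation could equalise intensities, but the exposure is fixed and unsaturated. Nonspecific staining would show up in the unprimed controls. Flatter cells may have less cytoplasmic haze, but background subtraction largely handles that, and it is unlikely to cancel a real effect on both intensity and positive fraction across three batches.

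A virulent parasite strain could suppress coating in all three lines, or strong priming could obscure modest regulation by the kinase. Those possibilities limit what you can say about its biology. They pose little hidden risk for the course, since you have already measured how often vacuoles are coated under the very conditions the students will see.

You can conclude with reasonable confidence that the kinase makes no material difference to Irgb6 coating in this preparation. Go ahead and make the course slides from the flattest line, with priming, infection and fixation unchanged.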